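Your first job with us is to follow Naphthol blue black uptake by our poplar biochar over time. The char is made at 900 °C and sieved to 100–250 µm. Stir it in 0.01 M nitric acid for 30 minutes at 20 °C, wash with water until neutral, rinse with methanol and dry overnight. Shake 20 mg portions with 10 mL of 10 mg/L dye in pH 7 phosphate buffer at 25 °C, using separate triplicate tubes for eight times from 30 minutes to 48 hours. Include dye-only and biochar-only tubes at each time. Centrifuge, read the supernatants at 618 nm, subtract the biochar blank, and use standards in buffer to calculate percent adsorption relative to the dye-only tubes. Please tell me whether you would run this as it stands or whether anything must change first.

We want the loss of colour to mean uptake by the char, so let us start with whether the pretreatment changes the material. Nitric acid can oxidise carbon, but 0.01 M for 30 minutes at 20 °C is far too mild to do much to a char made at 900 °C. It should mainly remove accessible ash. Methanol could occupy pores, but it is volatile, we dry overnight, and any trace will dissolve in the buffer. Leftover alkalinity could shift the pH as the tubes shake, but we have acid washed, rinsed to neutrality and buffered the solution, so there is little reason to expect that.

Could the absorbance mislead us? Suspended fines or leached material would make uptake look too low, but particles of this size spin down readily, and the biochar blank at each time follows any abrasion. Fading or sticking to the tube would make uptake look too high, but we calculate against dye-only tubes of the same age. Phosphate may compete with this anionic dye, but that is simply part of the condition we are measuring, and the standards share the buffer. Separate tubes also mean that sampling never changes the ratio of solid to liquid.

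That leaves whether our times will catch the curve. Each tube holds 0.1 mg of dye and 20 mg of char, so complete removal is only 5 mg/g, and the char might eventually take nearly all of it. That would prevent us from quoting a maximum capacity, but we are only asking about uptake over time. Could it all be over by 30 minutes? It is possible, but a bulky dye diffusing into grains of 100 to 250 µm typically takes hours, which suits our window. Nor could that problem fool us, since the first comparison with the dye-only tubes would reveal it, and earlier times would be easy to add.

I am fairly confident that the design will give us an interpretable time course, because the errors that could pass unnoticed already have matched controls. We should run it as it stands.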